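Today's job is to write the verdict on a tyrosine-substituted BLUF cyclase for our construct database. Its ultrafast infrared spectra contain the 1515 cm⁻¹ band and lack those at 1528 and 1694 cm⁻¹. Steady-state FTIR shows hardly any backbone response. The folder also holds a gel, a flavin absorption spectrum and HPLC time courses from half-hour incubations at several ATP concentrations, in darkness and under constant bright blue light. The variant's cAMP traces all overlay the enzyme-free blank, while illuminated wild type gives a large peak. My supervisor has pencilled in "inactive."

Ordinarily one reads a stalled radical and a weak FTIR response as loss of function, and the weakness of that reading is that neither measures catalysis. It fails when steady illumination accumulates a rarely formed, long-lived state, or when protein is already active in darkness and drops out of the subtraction.

Here, though, product was measured directly. An accumulating active state would have made cAMP during half an hour under the lamp, and a pre-activated population would have made it in the dark tubes. Both sets match the blank. The ordinary reading stands, and I can write the entry from this folder.

First, I will take purity from the gel and flavin loading from the absorption spectrum, as I do for any entry, so that readers know what material was tested.

Second, I will calculate the wild-type rate from the linear part of its time course and divide by enzyme concentration. That documents a working assay.

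Third, I will turn the variant's missing peak into an upper bound. The limit on v/[E] is the lowest detectable cAMP concentration divided by the product of incubation time and enzyme concentration. I will give this for both light and darkness.

Fourth, I will leave kcat and KM as not determinable, because fitting a saturation curve to blank-level readings would produce meaningless constants.

Fifth, I will record the ATP range, temperature, wavelength and light intensity, since the bound applies to those conditions.

Sixth, I will attach the infrared spectra as evidence of where the photochemistry appears to stop, and cite the chromatograms for the verdict on activity.

The entry will say: "Inactive within the detection limit in darkness and under continuous blue light. The anionic flavin radical forms, but no later intermediate or light state was detected." I see no reason to request more experiments.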